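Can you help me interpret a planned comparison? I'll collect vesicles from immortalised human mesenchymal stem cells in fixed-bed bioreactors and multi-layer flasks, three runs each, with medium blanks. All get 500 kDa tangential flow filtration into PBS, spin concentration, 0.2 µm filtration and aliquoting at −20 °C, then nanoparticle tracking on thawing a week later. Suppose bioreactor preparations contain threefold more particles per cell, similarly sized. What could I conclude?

Nanoparticle tracking counts light-scattering particles and sizes them from their Brownian motion, so it measures what remains after purification and storage. Freezing vesicles in PBS at −20 °C can rupture or aggregate some, lowering counts or shifting sizes. However, both sets come from the same cells and undergo one thaw after the same week in the same buffer. To create a threefold gap, freezing would have to cost the flask preparations about two-thirds of their particles even if the bioreactor preparations lost none. There is little reason to expect such selective damage, and the similar sizes argue against one set aggregating much more.

Provided the difference is consistent across the three runs and counts are well above the medium blanks, you could conclude that the bioreactor process yields about three times as many recoverable, vesicle-sized particles per cell as the flasks, with no evident change in size. Report the ratio with its run-to-run spread, and describe the absolute yields as measured after purification and one thaw. The storage step does not undermine your comparison.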